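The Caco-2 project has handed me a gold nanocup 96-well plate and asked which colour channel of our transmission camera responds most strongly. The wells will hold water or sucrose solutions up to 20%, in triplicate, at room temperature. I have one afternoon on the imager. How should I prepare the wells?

A sensor with such a short reach raises the question of whether the sample will get close enough. That becomes limiting when the sample must settle and stick. Caco-2 cells on bare gold can read weakly for this reason, and 100 µg/mL polyethyleneimine with 20,000 cells can help. Experience differs among labs, so whoever does the cell runs should test that.

My wells contain no cells, though. Dissolved sucrose fills the liquid right down to the gold, with no adhesion needed. I'll use the clean, bare plate, add equal volumes without bubbles, and image at fixed exposure. Then I'll plot each channel's intensity against concentration and choose the steepest response.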